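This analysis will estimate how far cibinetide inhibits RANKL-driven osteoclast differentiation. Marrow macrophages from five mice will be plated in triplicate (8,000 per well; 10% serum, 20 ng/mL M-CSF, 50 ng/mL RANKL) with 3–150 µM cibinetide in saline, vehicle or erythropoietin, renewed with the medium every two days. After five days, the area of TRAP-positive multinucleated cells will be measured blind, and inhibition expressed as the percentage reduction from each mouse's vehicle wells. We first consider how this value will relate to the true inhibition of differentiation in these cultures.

If this estimate turned out wrong despite well-behaved vehicle and erythropoietin wells, I would first suspect something that comes only with the peptide. At 150 µM, cibinetide is roughly 0.2 mg/mL, so toxicity, counterions or endotoxin could reduce osteoclast area without specifically blocking differentiation. However, this is a small, water-soluble peptide with little reason to damage membranes, and a few hundred micromolar acid or counterion is slight beside the medium's buffering. Endotoxin would require a contaminated lot. I consider a large artefact unlikely with good material, and total nuclear counts and the lot's endotoxin value would expose most of it.

Next I would suspect the area measurement, since it reflects fusion, spreading and survival as well as differentiation. If vehicle osteoclasts had peaked and died before fixation, a delayed culture could look uninhibited, while confluent controls would compress the difference. But 8,000 cells per well, assuming a 96-well plate, with these cytokine doses, regular feeding and five days is a conventional window for formation. Extensive collapse would also be visible as empty cell outlines. Smaller osteoclasts could make area fall somewhat more than cell number, but reduced fusion is itself part of impaired differentiation.

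Finally, the peptide could degrade in serum between feeds. Its very short half-life in the body includes clearance that a well lacks, and it is renewed at micromolar concentrations. Any decay would affect the apparent potency, but the stain would still report the inhibition that actually occurred under this regimen.

I therefore expect the percentage reduction to be a reasonable estimate of the true inhibition in these cultures, with no large systematic bias in either direction. I would proceed as planned, reporting it as inhibition of TRAP-positive multinucleated cell area at each nominal concentration, with each mouse compared against its own vehicle wells.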